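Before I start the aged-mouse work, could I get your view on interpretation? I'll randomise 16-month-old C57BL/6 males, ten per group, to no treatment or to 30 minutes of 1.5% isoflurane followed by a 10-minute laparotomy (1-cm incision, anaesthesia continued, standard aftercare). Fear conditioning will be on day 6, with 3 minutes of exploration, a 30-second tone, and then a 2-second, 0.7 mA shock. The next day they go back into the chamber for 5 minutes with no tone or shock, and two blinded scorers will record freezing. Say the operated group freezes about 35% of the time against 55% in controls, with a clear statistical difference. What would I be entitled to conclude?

Freezing is scored as immobility, so my first thought is whether the operation changes how much the mice move. But lingering soreness or lethargy would make them stiller, inflating freezing, and yours would freeze less. To fake this deficit they would need to be markedly hyperactive a week after a small laparotomy, which is unlikely, and the three minutes before the tone will show their baseline activity anyway. So I'd take the 20-point drop at face value: anaesthesia plus surgery impairs contextual fear memory in these older males. That applies to the combined procedure, and since training follows surgery, it could reflect weaker learning or poorer retention.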